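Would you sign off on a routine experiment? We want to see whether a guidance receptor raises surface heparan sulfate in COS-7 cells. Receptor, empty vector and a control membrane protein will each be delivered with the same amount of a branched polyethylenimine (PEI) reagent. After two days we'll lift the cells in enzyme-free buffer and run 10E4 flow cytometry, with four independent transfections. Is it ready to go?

The usual objection would be that trypsin shaves off proteoglycans, and your enzyme-free harvest takes care of that.

What holds me back is that part of your preparation acts on your endpoint, and no sample escapes it. You would have no way of seeing how far it had pushed the baseline down. Under those circumstances, being spared a loss is indistinguishable from receiving a gain.

PEI latches onto heparan sulfate proteoglycans and promotes their internalization. If your receptor interferes, its cells will retain more staining than either control, and you could announce an increase that never occurs in undisturbed cells. The evidence for such protection is narrow: it concerns ephrin-B1 in HEK293T cells, where slowed uptake is the probable explanation. With your receptor, cells and formulation, I can only suspect it.

Still, equalizing PEI doesn't rule it out, so I'd enlarge the plan before starting. Deliver the same three plasmids with Lipofectamine as your main comparison, keep the PEI wells, and harvest untreated cells with every repeat. Compare each empty-vector well with untreated cells first. This will show how much PEI removes at your dose and timing, and whether the lipid leaves staining alone. If both lower it, try electroporation. Also confirm comparable surface receptor using a probe that doesn't bind heparan sulfate.

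You can argue for higher resting levels if the receptor lifts staining above controls and untreated cells with both reagents. If it simply narrows the deficit in the PEI wells, describe the effect as PEI-dependent.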